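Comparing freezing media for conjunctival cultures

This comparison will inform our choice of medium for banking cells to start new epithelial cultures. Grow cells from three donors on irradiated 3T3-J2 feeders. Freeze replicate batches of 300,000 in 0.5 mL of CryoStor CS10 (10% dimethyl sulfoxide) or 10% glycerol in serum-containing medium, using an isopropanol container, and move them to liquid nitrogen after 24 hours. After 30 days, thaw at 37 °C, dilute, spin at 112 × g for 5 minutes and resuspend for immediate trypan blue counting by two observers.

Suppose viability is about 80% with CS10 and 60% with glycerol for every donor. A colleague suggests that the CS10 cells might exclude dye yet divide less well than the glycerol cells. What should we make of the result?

I'll start with how large the hidden defect would need to be. With equal cell recovery, CS10 survivors would have to form colonies at less than 60/80, or three quarters, of the glycerol survivors' rate to reverse the ranking.

Could dimethyl sulfoxide do that? It can stress cells or alter differentiation during prolonged warm exposure, but here contact is mostly cold and ends with dilution. Some dye-excluding cells will die later in either medium, and CS10's base solution is designed to limit cold injury. I see no particular reason for a selective loss that large.

Glycerol crosses membranes more slowly, so cells can swell and rupture on dilution. That may contribute to its lower score, but it is a real loss under this procedure. Serum binds trypan blue, but washing removes most of it. Residual irradiated feeders can exclude dye without dividing, but both arms start with the same mixture.

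The gentle spin could leave cells behind, and percentage viability ignores anything lost. After dilution, though, the suspensions should sediment similarly, so I doubt this creates a twenty-point gap in every donor. The same counts can give live cells recovered per 300,000 frozen.

I would take the result as better immediate survival with CS10 and choose it for banking. Trypan blue doesn't measure stem cell function, so a colony assay on feeders would be needed to claim that specifically, but I expect broadly similar growth per surviving cell and more usable cells per CS10 vial.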